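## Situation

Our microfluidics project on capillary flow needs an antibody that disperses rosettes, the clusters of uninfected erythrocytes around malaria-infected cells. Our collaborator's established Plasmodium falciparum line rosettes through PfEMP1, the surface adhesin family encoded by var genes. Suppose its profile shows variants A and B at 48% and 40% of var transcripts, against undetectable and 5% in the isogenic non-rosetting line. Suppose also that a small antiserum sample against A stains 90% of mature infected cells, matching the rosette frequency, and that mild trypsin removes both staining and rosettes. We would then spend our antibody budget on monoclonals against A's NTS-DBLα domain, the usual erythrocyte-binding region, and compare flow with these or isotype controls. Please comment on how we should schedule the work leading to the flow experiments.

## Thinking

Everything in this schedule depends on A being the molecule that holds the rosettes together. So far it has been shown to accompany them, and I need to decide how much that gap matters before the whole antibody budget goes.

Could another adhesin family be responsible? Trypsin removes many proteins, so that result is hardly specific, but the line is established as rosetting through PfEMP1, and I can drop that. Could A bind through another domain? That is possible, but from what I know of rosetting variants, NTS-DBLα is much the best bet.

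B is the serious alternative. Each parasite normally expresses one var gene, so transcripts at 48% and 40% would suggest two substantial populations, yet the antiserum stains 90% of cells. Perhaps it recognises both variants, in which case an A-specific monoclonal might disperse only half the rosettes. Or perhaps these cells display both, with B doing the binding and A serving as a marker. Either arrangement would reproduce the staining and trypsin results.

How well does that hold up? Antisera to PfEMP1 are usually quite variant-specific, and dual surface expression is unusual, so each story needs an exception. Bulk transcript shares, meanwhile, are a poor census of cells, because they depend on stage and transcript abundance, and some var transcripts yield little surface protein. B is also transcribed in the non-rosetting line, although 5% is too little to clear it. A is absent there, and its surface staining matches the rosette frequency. But would those observations look any different if A were a passenger? Selection for rosetting enriches whole cells, including anything they display beside the adhesin. A would still be exclusive to the selected line, stain the rosetting fraction and come off with trypsin. B, meanwhile, has risen eightfold, and setting it aside needs an exception of its own, namely an abundant, enriched transcript that does nothing. These data cannot tell me which variant binds, and a wrong choice costs the whole budget.

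I would therefore hold the monoclonal order and express NTS-DBLα from both A and B in the first round. Test each for binding to uninfected erythrocytes by flow cytometry, with known rosetting and non-rosetting domains as controls. Raise a small polyclonal against each at the same time, and titrate the purified IgG onto formed rosettes at 0.1–100 µg/ml for an hour at 37°C, beside irrelevant IgG. Failed dispersal alone could mean a poor antibody, but a variant that neither binds nor yields dispersing antibodies is probably a passenger.

Build the channels and record baseline flow meanwhile. Then commission monoclonals against whichever variant shows both binding and dispersal, and take a dispersing clone into the flow comparison with its isotype control.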